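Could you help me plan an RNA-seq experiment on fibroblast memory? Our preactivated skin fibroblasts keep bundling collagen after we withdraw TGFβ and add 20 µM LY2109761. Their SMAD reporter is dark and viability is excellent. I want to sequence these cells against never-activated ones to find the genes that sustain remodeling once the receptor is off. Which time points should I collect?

Check the dose before collecting anything, because you could end up sequencing a drug response. LY2109761 can suppress remodeling near 2 µM yet induce it through MEK–ERK at 20 µM, even in healthy, SMAD-silent cells without TGFβ.

Measure bundling across threefold dilutions from 20 to 0.25 µM, with and without TGFβ, including matched vehicle controls. The turning point may differ in your cells. If drug alone exceeds vehicle alone, it is stimulating them. Pursue memory only if bundling survives both plain withdrawal and a dose that silences SMAD without raising phospho-ERK.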